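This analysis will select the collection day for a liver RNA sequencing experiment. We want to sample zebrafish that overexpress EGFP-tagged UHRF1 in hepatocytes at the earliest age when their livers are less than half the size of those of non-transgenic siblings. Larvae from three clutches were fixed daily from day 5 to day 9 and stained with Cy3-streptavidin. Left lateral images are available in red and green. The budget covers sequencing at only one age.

The collection day will be chosen from EGFP areas in transgenics and Cy3 areas in siblings. Streptavidin detects endogenous biotin, and UHRF1 livers stop staining between days 5 and 7 while sibling livers continue. A ratio based entirely on Cy3 could therefore cross one half merely because staining disappeared.

We will first trace day 5 transgenic left lobes independently in both colors, omitting gut and yolk, and compute d = ln(EGFP area / Cy3 area). We will accept the substitution if the confidence interval for exp(mean d) lies within our chosen margin of 0.9 to 1.1 and d is unrelated to size. Failing that, we will measure histological sections.

For each day, we will estimate the transgenic-to-sibling ratio of projected area from log areas, accounting for clutch, and select the first day below 0.5. Cy3-negative larvae will remain included, with staining loss tabulated separately.

Label agreement has support in only one model and is assumed beyond day 5. Before booking sequencing, we will inspect some older livers anatomically for tissue lacking EGFP.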